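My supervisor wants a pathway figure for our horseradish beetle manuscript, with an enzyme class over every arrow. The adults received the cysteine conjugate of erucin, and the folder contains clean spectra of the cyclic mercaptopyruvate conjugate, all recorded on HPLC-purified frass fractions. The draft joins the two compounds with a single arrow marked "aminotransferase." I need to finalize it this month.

Can I defend that arrow? Purified fractions won't do it, because workup can turn a nitrogen-retaining 4-amino analogue into exactly this product. That is established only for sulforaphane in one beetle, but it is easy to check.

I'll collect new frass, inject the extract without cleanup, and hunt 0.984 Da below our compound. If there's a peak, I'll feed conjugate containing [¹³C₃,¹⁵N]cysteine. A shift of four would mean the nitrogen stayed, which transamination cannot explain. I would then draw a proposed oxidation to the amino form, followed by a spontaneous step, possibly occurring during workup.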